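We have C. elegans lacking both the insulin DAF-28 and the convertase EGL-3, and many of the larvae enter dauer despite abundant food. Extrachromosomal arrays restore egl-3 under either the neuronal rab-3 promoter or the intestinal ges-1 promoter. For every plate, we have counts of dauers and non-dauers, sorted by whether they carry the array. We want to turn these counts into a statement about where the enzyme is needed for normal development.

Remove endogenous egl-3 from neurons and intestine, separately and together, in the daf-28 background before naming a required tissue. The reason follows from how the counts arise.

Dauer frequency reflects the balance of insulin agonists and antagonists. Losing a convertase probably reduces both, which is why removing a redundant ligand helps expose a defect.

Call the dauer frequency in that sensitized background B, and in the double mutant M. Enzyme loss adds M − B. A transgene that lowers the frequency to T reverses M − T of that increase. Therefore:

Fractional rescue = (M − T)/(M − B).

Nothing in this ratio records where cleavage happened. A precursor might be cut inside its own cell or meet enzyme released elsewhere, and either route could lower T. An array may also supply far more enzyme than the tissue normally makes. Thus intestine can match or exceed neurons even when the key substrates are detected only in neurons. Removal tests the normal requirement, and single-copy rescue tests whether excess enzyme explains the effect.

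The controls follow from the remaining unknowns:

1. To identify distant sources, map enzyme and substrates separately with reporters that keep their genomic context.
2. To test action at a distance, add muscle, which normally lacks EGL-3. Since it too may rescue, take M from non-transgenic siblings.
3. To separate tissue from dose, compare expression across lines.
4. To detect promoter leakage, use the same promoters to rescue a cell-bound component, such as the insulin receptor.
5. To test for alternative substrates, delete the proposed ones and see whether rescue persists.
6. To verify cleavage, blot tagged substrate from rescued animals with enzyme-null and uncleavable controls. Run non-reducing as well as reducing gels, since reduction can hide a failed distal cut.

Distant rescue has limited support, and extracellular cleavage remains an inference. For unknown reasons, other labs find that other phenotypes are rescued only from particular neurons, so let your own tissue panel and removals decide.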